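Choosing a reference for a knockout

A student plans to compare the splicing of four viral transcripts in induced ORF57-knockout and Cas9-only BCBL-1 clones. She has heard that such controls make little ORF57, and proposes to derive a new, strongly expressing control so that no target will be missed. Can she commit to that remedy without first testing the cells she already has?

She should test them first. Induced Cas9-only BCBL-1 clones do make much less ORF57 than parental cells, even though they support lytic replication. However, they still reveal real splicing changes of roughly twofold, and the idea that they conceal other targets is only a possibility. A stronger control would also leave untouched any compensation in the knockout, which most likely accounts for continued K8 splicing there.

The step she can adopt immediately is to induce parental cells with both clones. She should blot ORF57 against serially diluted parental lysate, include an induction marker, and measure spliced fractions for her transcripts and several known targets.

If her control is low and only parental cells differ from the knockout, graded restoration of ORF57 in the knockout is worth trying. If all three splice alike, or a null occurs with normal control expression, acute depletion in parental cells comes first.

She should keep her present clones for now, and seek a control near the parental level only if an important target proves to follow dose.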